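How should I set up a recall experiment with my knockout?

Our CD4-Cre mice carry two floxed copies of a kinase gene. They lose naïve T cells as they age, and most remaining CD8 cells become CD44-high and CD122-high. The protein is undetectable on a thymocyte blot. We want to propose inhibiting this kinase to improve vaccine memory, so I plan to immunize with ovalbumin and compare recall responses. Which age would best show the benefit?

Best answer: This pattern can arise when knockout cells disappear and the few that escaped deletion take their place. CD4-Cre deletes in over 99% of double-positive thymocytes, hence your clean blot. In a lymphopenic mouse, however, the remainder can divide, acquire memory markers and fill an entire subset. Your recall assay might measure cells that still have the kinase, so check before choosing an age.

First, obtain absolute CD4 and CD8 subset counts at about 2, 6 and 12 months. A population emerging as naïve cells vanish is suggestive, although young mice with normal CD44-high frequencies can also be affected.

Second, do the decisive test. From young and aged mice, sort naïve, CD62L−CD44+ and CD62L+CD44+ cells of each lineage, and run genomic PCR that distinguishes floxed from deleted alleles. Neither CD122 nor deletion in another subset or age can replace this.

Third, if you see both bands, run qPCR for the floxed exon. Normalize to an unaffected locus and to Cre-negative floxed cells to get r = 2^(−ΔΔCt). Between r and min(2r, 1) of your cells retain a copy, so an r of 0.4 would mean 40 to 80%. Remove them from your mutant counts.

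Fourth, look for the defect in young mice, using subsets you know are deleted. Give BrdU for 14 days and chase for 60 to help separate low production from poor persistence. Transfer dye-labeled naïve cells into Rag-deficient hosts, checking homing on day 2 and division on days 4 to 7. Mutants that cannot divide there probably did not build your population.

If the CD44-high cells retain the gene, report mutant loss with outgrowth of undeleted cells. That offers no support for your inhibitor, and does not by itself separate poor survival from poor proliferation. If they are fully deleted, altered differentiation and homeostatic expansion both remain possible. Either way, test your vaccine idea by deleting inducibly after the primary response.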